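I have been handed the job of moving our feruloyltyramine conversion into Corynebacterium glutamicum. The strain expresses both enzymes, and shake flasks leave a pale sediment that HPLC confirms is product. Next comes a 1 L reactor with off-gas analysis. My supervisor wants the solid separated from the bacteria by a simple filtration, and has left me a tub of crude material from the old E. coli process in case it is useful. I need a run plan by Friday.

My first instinct is to use that tub as seed, since lower supersaturation normally means larger crystals. In live E. coli broth, however, both crude and pure seeds tend to make this product clog the filter. They remove the concentration spike and help respiration recover, but the initial dip remains and the titer is no better. Growth may be spread over many small particles, although that is unconfirmed. I will therefore start unseeded, and treat the E. coli settings as provisional for my host.

First, I will express the enzymes in defined salts medium and hold pH 7, which keeps the substrates dissolved while the product comes out. At OD600 50–75 and 22–28 °C, I will feed ferulic acid at about 5 mM/h with 10% excess tyramine.

Next, I must leave the overshoot alone. Dissolved product may reach seven to ten times its apparent solubility before settling near 0.2 mM. To follow this, I will assay the supernatant and also whole broth dissolved in pH 11 buffer. Subtracting dissolved from total gives the solid.

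I will also watch the carbon transfer rate. E. coli loses about half and recovers within roughly five hours, but I cannot assume my organism will. A persistent drop with substrate building up means metabolism is failing. Early on, that calls for a slower feed, and near the end it calls for harvest.

On harvest day, I will vacuum-filter through 16–40 µm sintered glass and confirm that these cells pass. More than two days at 4 °C would impair filtration. I will wash once or twice with 30–50 mL of 2% HCl, dry the cake, and check filtrate loss and purity by both mass and HPLC area.

The case against seeding rests on little evidence. If unseeded runs fail, I can try smaller, sieved or later additions beside an unseeded control, comparing filtration time and recovery.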